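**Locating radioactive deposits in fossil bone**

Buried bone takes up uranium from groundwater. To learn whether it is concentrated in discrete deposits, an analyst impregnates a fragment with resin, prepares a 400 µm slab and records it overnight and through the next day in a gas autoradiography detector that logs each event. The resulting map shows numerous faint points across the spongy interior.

Each point must first be shown to count steadily. In slabs thicker than about 100 µm, air-filled surface cavities can generate weak signals without radioactivity. These accompany the slab when it is moved and cannot be reliably recognized from spectra. Sort each point's events into roughly 25 equal time intervals, retaining the earliest. Uranium gives a level trace, allowing for counting noise. A cavity typically gives one that grows for hours and then flattens, whereas dust and electronic discharges die away. Map only the steady points as deposits, and list poorly counted ones as unresolved.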